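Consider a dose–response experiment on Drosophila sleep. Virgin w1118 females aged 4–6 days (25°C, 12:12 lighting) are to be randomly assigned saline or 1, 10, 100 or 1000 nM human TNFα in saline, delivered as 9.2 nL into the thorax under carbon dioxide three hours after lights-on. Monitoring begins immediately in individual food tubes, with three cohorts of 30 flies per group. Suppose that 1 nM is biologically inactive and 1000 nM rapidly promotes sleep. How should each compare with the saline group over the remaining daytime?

Your readout rests on the convention that five minutes without movement counts as sleep. That was established in intact, undisturbed flies, and it assumes that a still fly is capable of moving. Yours will briefly violate that assumption while recovering from carbon dioxide, and the wound may add some real sleep afterwards. However, the saline group gets the same anaesthesia, puncture and volume, so these effects are already in your comparator. Flies generally resume walking within minutes to tens of minutes after brief anaesthesia, a small part of the nine hours of light remaining. Handling would overturn the comparison only if it differed systematically between groups or left the controls almost continuously immobile.

That raises the question of headroom. Virgin females sleep more by day than mated females, and injection three hours after lights-on leads into the siesta. Together with injury-related sleep, this could compress the difference around midday. To hide it altogether, though, saline flies would have to sleep almost throughout the period in which TNFα acts. That is unlikely for young females, which normally have appreciable waking time on either side of the siesta and become active towards evening. Your saline trace will show how much room there was.

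On your suppositions, the 1 nM group should track saline within sampling variation, sharing any initial inactivity and injury response. The 1000 nM group should sleep more than saline, separating soon after recovery and accumulating more sleep over the remaining daytime, although the gap may narrow at the siesta peak or as the effect wears off. Compare total sleep from injection to lights-off, accounting for cohort, and use half-hour bins to show the onset. Saline is the appropriate baseline for both comparisons.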